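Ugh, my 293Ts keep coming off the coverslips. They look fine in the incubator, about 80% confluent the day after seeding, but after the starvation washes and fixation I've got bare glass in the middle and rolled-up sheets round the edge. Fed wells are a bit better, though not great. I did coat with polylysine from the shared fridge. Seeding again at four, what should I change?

Seed fewer cells on freshly coated glass, and cut down the washes. At 80%, 293Ts grip each other better than the coverslip, so one tear peels off a whole sheet. Starvation and its extra washes make that worse, but losing fed cells too makes the coating suspect.

Before four, coat clean coverslips with fresh 0.1 mg/mL poly-D-lysine for an hour at 37°C, rinse three times with sterile water and let them dry in the hood. Fresh poly-L-lysine is fine if that's what you have. Skip the shared bottle, since you don't know its age or dilution, and make sure the coverslips aren't floating.

Seed about half as many cells, aiming for 40 to 50% at fixation. That's roughly 50,000 to 75,000 per well of a 24-well plate for tomorrow. If you can wait two days, halve that again and they'll be better attached.

For starvation, rinse once or twice with warm starvation medium itself, because cold or calcium-free PBS loosens them quickly. Use a hand pipette, add liquid slowly down the wall, and handle a few wells at a time so nothing dries. Give fed controls the same changes using complete medium.

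Skip the wash before fixation. Add an equal volume of warm 8% PFA straight to the medium for 15 minutes, or gently replace the medium with 4% if that's all you have. Afterwards, use PBS with calcium and magnesium and keep the plate off the rocker.

Seed a spare coverslip and check it under the microscope after each step. Loss straight after a rinse points to handling, while rounding during starvation means you need a shorter starve or better adhesion. In that case, use fibronectin at 10 µg/mL for an hour at 37°C over the polylysine. If there's some around, coat a few that way today as insurance.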